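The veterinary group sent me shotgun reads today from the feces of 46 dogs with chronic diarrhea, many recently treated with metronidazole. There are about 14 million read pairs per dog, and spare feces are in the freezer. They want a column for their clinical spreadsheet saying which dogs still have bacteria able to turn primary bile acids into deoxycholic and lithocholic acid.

I could total the bai hits, but some of these dogs may have lost every producer. What would their reads look like? Probably still full of baiA, baiB, baiCD, baiF and baiH matches, since those genes belong to large enzyme families that other bacteria carry. All five could agree and be wrong. I need to rest the call on the more specific baiE, with baiG and baiI as support.

References come first, because a search limited to Clostridium scindens would miss divergent producers. I'll collect all eight Bai proteins, where present, from C. scindens, uncultured Oscillospiraceae (CAG:103, UBA11811), Dorea sp. AM58-8 and Eubacterium sp. c-25, and add homologs as decoys. With that panel I can start at 80% identity over 30 residues and require two independent fragments per gene. If hits are scarce, I'll broaden the panel. Simply lowering the cutoff could admit baiE-like genes from outside complete operons.

Next I'll read the dog-by-gene table, looking for genes that persist where the rest vanish. Those get no vote.

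A dog is positive if it has baiE plus baiG or baiI, and I'll check that the common five accompany them. It is negative if all three markers are undetected, however plentiful the others. Anything else is uncertain, and I'll inspect the alignments. If the spreadsheet needs yes or no, baiE decides, since real producers can lack baiG or baiI.

Is the depth enough? Expected fragments are roughly read pairs × carrier abundance × gene length / genome length. At 0.1% abundance, that is 14,000,000 × 0.001 × 500 / 3,500,000, or two baiE fragments. I could easily miss so rare a carrier and must say so.

These markers rest on thin human evidence, and the cutoffs are provisional. I'll request bile acid measurements on some frozen samples, including any with unsupported baiE. Positives should contain substantial deoxycholic and lithocholic acid, and negatives mostly primary bile acids.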